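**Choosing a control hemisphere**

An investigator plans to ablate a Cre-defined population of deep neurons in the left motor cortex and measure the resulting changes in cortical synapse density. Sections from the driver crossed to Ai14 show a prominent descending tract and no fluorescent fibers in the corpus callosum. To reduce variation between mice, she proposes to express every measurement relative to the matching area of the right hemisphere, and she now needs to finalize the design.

This design assumes that the right cortex receives no axons from the ablated cells. If it does, both sides may change, distorting the ratio. The reporter images cannot establish that assumption. Modest labeling may reveal a compact tract while missing dispersed fibers, and bilateral expression conceals incoming branches among local ones.

Trace the population first. Inject the left motor cortex with a strong Cre-dependent label of another color, such as 200 nL of AAV2-CAG-Flex-ArchT-GFP, and allow three to four weeks. Include large injections and sample every area the ablation will reach. Verify that green somata are reporter-positive and restricted to the intended layer and side. Then examine serial sections of the right cortex, starting with the proposed control area, as well as the callosum.

If branches are present, use separate sham-treated animals as controls. If large injections reveal none, direct input is less of a concern, and the tested sites and sizes should be reported. How commonly reporters miss pathways is unknown, so check the line in use.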